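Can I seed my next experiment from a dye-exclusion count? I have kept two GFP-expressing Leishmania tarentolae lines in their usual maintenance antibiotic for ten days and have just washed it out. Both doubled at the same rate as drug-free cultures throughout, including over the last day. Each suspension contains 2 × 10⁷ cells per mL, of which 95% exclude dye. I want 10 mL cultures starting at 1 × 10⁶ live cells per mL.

A hasty calculation from total cells would leave you about 5% below your target, and correcting for that is all you need. Dye exclusion misleads about future growth when a drug leaves arrested cells that look intact but cannot divide again. Your lines kept doubling normally right up to the wash, so that concern does not apply.

Use the count as usual. The live density is 0.95 × 2 × 10⁷ = 1.9 × 10⁷ per mL. You need 10⁷ live cells per flask, so take 0.53 mL and make it up to 10 mL with medium.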